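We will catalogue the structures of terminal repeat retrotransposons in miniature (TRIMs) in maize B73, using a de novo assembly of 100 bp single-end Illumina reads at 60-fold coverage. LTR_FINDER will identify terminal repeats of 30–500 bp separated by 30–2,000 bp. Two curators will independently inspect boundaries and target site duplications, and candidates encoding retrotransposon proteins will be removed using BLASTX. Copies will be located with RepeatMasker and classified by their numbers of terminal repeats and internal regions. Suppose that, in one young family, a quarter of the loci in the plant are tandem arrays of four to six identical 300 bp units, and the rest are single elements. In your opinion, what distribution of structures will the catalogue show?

Your catalogue will reproduce the plant's proportions only if arrays and single elements survive assembly equally well. An array of four to six identical 300 bp units spans 1,200–1,800 bp, while your reads span 100 bp and have no mates. Reads from successive units are indistinguishable, so the assembler sees a loop with no path information saying how often to traverse it. It will usually collapse the array or end the contig. Sixty-fold coverage adds no longer-range information.

Single elements in a young family will also break or merge, but the losses will not cancel. A collapsed array can look like a single element, even retaining correct boundaries and target site duplications, so both curators could accept it. RepeatMasker inherits the same error from the assembly.

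Misassembly could conversely create false arrays, but it would have to do so about as often as it destroys real ones to restore the proportion. That is unlikely when nearly every real array is unresolvable.

I expect the catalogue to show mostly single elements, fragments and apparent solo terminal repeats, with few or no arrays of four to six units, far below the true quarter. To recover the distribution, use long reads spanning each locus and both flanks, or a long-read B73 assembly, and check selected loci by flanking PCR. Excess read depth can flag collapse, but will not reliably tell you which loci held the extra units.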